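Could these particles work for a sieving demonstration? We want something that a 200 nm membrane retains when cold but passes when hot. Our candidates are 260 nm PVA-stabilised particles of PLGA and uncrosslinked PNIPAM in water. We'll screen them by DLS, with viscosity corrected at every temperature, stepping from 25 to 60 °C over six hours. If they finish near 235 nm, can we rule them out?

Best answer: People will ask about hot water being less viscous, but your correction already handles that. Look instead at whether the screen itself decides what size you get. Material that is free to regroup at a transition can end up in different long-lived states according to how fast you push it through.

Here the unlinked PNIPAM provides that freedom, and six hours is a very gentle push. These blends come out smaller with rapid heating, possibly because it creates more nuclei. Particles that finish at 235 nm on your programme might fall well below 200 nm when heated suddenly, so you could abandon a workable demonstration.

You can't exclude them without trying a jump, since their hot size is set by heating rate and soaking in hot water won't even things out. Reset at 25 °C and confirm the original size. Then go directly to 60 °C at 10 °C/min or faster, give the sample half a minute, and take five readings. Keep the stepped data for identifying the switching temperature. If the jump gives a small enough diameter, note the rate achieved and test the membrane using that same rate and concentration, still in water.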